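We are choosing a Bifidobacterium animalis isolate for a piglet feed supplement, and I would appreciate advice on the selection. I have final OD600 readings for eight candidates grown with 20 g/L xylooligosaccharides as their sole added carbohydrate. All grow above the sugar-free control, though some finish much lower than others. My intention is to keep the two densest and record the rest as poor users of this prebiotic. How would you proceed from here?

Keep all eight until you have measured yield across several doses. Your 20 g/L is 2% (w/v), and more oligosaccharide does not always produce more cells. With 2′-fucosyllactose, that dose can cost close to half the peak biomass. This rests on little evidence and may not carry over to xylooligosaccharides, but a similar effect could reorder your candidates.

Make media containing 2, 4, 6, 8, 10, 15 and 20 g/L without changing the strength of the base. Inoculate equally, with sugar-free and lactose controls and a known utilizer. Track three independent cultures per condition for roughly three days, since a pause may precede further growth.

For each candidate, find the dose giving the highest blank-corrected final OD and confirm it with fresh cultures. The fraction your screen missed is 1 − (OD at 20 g/L / peak OD). Compare candidates by their peaks, stating the doses and any changes in rank.

Should density drop at the upper doses, measure pH before and after growth, assay remaining sugar and test another manufacturer's preparation before blaming fermentation acids.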